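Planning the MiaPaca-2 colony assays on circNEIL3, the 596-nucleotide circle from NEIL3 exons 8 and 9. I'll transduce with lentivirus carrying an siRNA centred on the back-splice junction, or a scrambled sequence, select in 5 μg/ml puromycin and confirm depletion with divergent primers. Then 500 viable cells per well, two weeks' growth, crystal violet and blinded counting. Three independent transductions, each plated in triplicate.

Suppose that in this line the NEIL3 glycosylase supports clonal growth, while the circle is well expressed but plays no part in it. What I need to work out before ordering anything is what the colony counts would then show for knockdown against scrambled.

Let's draw the two RNAs. The linear message runs through exons 7, 8, 9 and 10, while the circle joins the end of exon 9 to the start of exon 8. Since the glycosylase supports growth, we would lose colonies if our guide also silenced the message, and divergent primers would never tell us.

So how much of the target does the message contain? A centred guide has roughly ten nucleotides on each side of the junction, and those halves lie hundreds of bases apart in the linear RNA. Efficient Argonaute cleavage needs pairing through the seed and across the centre of the guide, which half a site doesn't provide. The seed-bearing half could bind, but a lone seed match in coding sequence usually represses weakly. We would need a substantial loss of enzyme to change colony formation, so this is unlikely to be enough. The exception would be a normal junction that happens to resemble the back-splice, which we can check by aligning the guide against the 7–8 and 9–10 junctions before ordering. Destroying finished circles also leaves the supply of linear message intact, because the splicing choice has already been made.

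We might also hit unrelated growth genes through the seed, which a scrambled control wouldn't reproduce. That depends on the particular sequence, and nothing here gives us reason to predict it. Both arms share the same transduction and selection, and plating equal viable numbers removes most differences in survival up to that point.

We should therefore expect about the same colony counts for knockdown and scrambled, a ratio near one, even with strong depletion of the circle. Linear NEIL3 should be essentially unchanged, which we can confirm on the same cDNA with primers outside exons 8 and 9. The design should correctly show that the circle is dispensable for clonal growth.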